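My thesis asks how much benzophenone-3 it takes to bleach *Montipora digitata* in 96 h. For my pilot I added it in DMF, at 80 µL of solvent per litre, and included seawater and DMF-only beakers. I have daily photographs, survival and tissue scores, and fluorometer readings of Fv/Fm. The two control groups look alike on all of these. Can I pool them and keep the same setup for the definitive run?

**Best answer:** Matching controls arise whenever the recorded endpoints are insensitive to the solvent, whether or not the animal is stressed. In this species, yours can stay flat up to roughly 1,500 µL/L DMF. Yet a few tens of microlitres per litre can make polyps throw out their mesenterial filaments, the threads they digest with. I would keep the pilot controls separate and use that run only to guide spacing.

Benzophenone-3 needs no carrier. Give surplus powder at least 48 h of stirring in a glass bottle of seawater at exposure temperature, followed by an hour of settling. Draw the particle-free middle 80% with a glass pipette and dilute from there. Change solutions on day two and analyse old and new water. Recovery may be only half to three quarters, so expect to report mean measured concentrations.

Should DMF have to stay, hold it near 6 µL/L or lower and count fragments with ejected filaments in both controls under a stereomicroscope. An excess with DMF signals possible confounding and calls for less. That check matters because these thresholds rest on a single clone.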